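Counting integrated HIV reporter copies in T cells is meant to tell you how well a drug blocks integration. Wait a week, though, and a drug that also silences the virus can look useless. Untreated cultures lose copies, probably because cells expressing viral genes are outgrown.

Now take cloning immortalized macrophages after knocking out WNK1, a regulator of ion balance. You tend to recover only cells that kept a functional copy, probably because the others trigger inflammatory death. In both cases, the cells you wanted to count seem to drop out while you wait.

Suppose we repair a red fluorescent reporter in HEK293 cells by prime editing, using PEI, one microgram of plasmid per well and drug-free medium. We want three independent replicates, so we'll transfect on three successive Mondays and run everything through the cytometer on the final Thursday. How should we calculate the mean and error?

Notice that those cultures have waited three, ten and seventeen days. Whenever treated cells are handicapped, extra time means extra dilution by their neighbours. Our repaired cells are in the position of the infected T cells and the knockouts, except that their handicap is probably the toxic delivery. Average them, and you'll understate early editing and mistake a trend for noise.

After PEI transfection, expect the edited fraction to slide from about 72 hours, even when the edit is heritable and harmless. So read each replicate on its own day 3, then every third day, and average only matching ages. To see whether the edit costs anything, sort, allow recovery, and compete positives against negatives for twelve days. To lose fewer, transfect more gently or integrate a selectable editor. Drive that with CAG, not the CMV promoter, and if editing is weak, look at expression before accusing the guide.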